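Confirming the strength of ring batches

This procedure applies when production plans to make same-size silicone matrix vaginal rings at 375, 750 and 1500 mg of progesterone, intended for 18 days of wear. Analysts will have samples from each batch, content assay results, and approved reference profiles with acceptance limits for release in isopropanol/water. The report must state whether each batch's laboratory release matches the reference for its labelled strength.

Most analysts would run the solvent release test and compare each batch with its reference, and that is correct here. Trouble arises when the test is used to forecast delivery in the body. Over about 18 days of wear, these rings release nearly equal amounts from 375 to 1500 mg, whereas solvent release roughly triples. This report concerns laboratory conformity alone, and that wide separation is what makes the test useful.

1. Take the number of rings required by the sampling plan, and record each batch and labelled strength. This ties every curve to the right reference.
2. Place each ring in 250 mL of 60/40 isopropanol/water in its own capped vessel. The solvent dissolves progesterone readily, and the cap limits evaporation.
3. Hold the vessels at 37 °C and 120 rpm. Temperature and agitation can affect release, so they must match the reference conditions.
4. Sample at 1, 2, 4, 6, 7 and 8 hours. These early points capture the initial burst.
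5. Continue sampling at least daily for 15 days, replacing the medium on the reference schedule. Fresh medium keeps dissolved drug from building up and slowing release.
6. Assay the samples against progesterone standards and calculate cumulative milligrams released. Include all drug removed in earlier samples and medium changes, or the totals will read low.
7. Compare each profile with the approved limits for its own strength. Use the values as measured, because the limits were set for this same test.
8. Record a pass for batches within their limits, and send any others through the usual out-of-specification procedure.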